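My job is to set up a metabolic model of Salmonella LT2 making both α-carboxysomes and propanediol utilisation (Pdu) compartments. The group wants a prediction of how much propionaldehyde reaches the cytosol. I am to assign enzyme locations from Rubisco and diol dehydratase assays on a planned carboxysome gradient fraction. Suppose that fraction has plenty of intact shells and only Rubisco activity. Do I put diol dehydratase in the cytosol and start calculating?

That assignment would drive the whole prediction, since it puts all the aldehyde production outside the shells. So would this fraction show me packaged diol dehydratase if the cells had it? It would not. In these cells, the carboxysome procedure recovers no detectable diol dehydratase activity, whereas the Pdu procedure recovers it and misses Rubisco. Intact shells cannot reassure me, because both procedures give similar polyhedra.

I need to request different data. I'll have the culture divided before lysis, with half following the gradient protocol as planned. The rest should follow the Pdu protocol exactly, including its own 50-minute room-temperature lysis, clarification at 12,000 × g, pelleting at 20,000 × g for 20 minutes, washing, resuspension and final clarification. I want both activities measured on equal protein from each preparation.

Even those numbers won't be a complete inventory, so I shouldn't turn them into a percentage encapsulated. I'll leave the location open until they arrive, and if the Pdu particles carry diol dehydratase activity, the model gets an encapsulated reaction.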